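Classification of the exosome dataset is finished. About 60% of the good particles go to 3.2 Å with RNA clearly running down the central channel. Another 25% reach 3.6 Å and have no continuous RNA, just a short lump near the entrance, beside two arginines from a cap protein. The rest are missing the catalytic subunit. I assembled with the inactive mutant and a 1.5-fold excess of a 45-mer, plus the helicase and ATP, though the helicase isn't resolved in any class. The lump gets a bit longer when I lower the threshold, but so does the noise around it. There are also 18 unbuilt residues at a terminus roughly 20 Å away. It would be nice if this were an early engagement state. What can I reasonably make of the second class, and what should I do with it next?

You can call it an exosome with no ordered channel RNA and unassigned density at the entrance. The arginines suit RNA, but in a vacant site they might also hold your ATP, even after cleanup. The 18 residues can easily span 20 Å too, and growth alongside the noise adds no evidence. Even confirmed RNA could be nonspecifically bound, so early engagement remains a hypothesis, especially without a resolved helicase.

1. Check the lump in both half maps, then compare all classes filtered to the same resolution. Persistence beside a separate threaded RNA would favor the terminus. If the lump is isolated and about one nucleotide in size, fit ATP or ADP first.
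2. Run focused classification without alignment, using a soft mask over the entrance and terminus, three to five classes and T around 20 to 40. Look for several stacked bases or a connection to the protein.
3. Filter to 10 to 15 Å and look above the cap for a mobile helicase.
4. Collect a matched dataset without RNA, keeping the ATP and helicase. This is the most decisive test, since disappearance at comparable resolution supports RNA. If the lump stays, omit ATP too. Disappearance then suggests bound nucleotide, probably a preparation artifact. If it survives both, truncate the terminus.
5. If it depends on RNA, mutate both arginines and measure binding and decay with active enzyme. Calling it early also needs a time course showing that it precedes threading.

If you stop at this dataset, deposit the class with the lump unmodeled and mention all three possibilities.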